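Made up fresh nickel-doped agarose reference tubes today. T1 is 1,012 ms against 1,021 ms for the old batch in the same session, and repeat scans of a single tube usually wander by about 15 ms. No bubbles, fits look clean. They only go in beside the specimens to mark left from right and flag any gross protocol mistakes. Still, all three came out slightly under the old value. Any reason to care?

No, they're fine to use. The difference is 9 ms, or under 1%, which is smaller than your usual scan-to-scan wander and far below anything a gross protocol mistake would produce.

Three tubes landing on the same side isn't surprising either. They share one preparation and are all being compared with the same old value, which has its own measurement error. Even a real offset, from slightly more nickel or a little extra evaporation, wouldn't affect either job they do.

Write the date and 1,012 ms on the new batch, seal the tubes well so they don't dry out, and put them in with your next specimens.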